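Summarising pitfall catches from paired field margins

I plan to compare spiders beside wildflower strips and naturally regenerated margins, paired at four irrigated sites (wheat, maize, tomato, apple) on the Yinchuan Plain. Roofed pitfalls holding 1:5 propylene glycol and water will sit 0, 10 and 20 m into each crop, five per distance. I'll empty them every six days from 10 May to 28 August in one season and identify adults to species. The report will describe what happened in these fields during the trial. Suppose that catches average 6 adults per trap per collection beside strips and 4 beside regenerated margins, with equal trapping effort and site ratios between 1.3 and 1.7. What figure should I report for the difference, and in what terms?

A pitfall trap responds to spiders walking across its rim, so its catch reflects both how many are present and how much they move. It favours ground hunters and wandering males over web dwellers. If strips added no spiders at all, a higher catch could still arise from more movement nearby. A rise in movement of about half would account for the whole difference, which cannot be excluded. This limits claims about population density, but leaves a comparison of activity-density, the combined quantity, intact.

Trap performance could also give or hide a difference. Irrigation can flood cups, and dilute glycol may let specimens soften over six warm days. To create this result, however, the regenerated side would have to lose about a third more of its identifiable catch, fairly consistently across four crops. With identical roofed traps, paired sites and equal effort, that is unlikely. With no real difference in activity-density, site ratios should scatter around 1, whereas all four lie between 1.3 and 1.7.

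An unusually hot or wet season might alter both the catches and the benefit of the strips. Both members of each pair experienced the same weather, though, and the report concerns only this trial. Even an exceptional year would restrict extrapolation without making the description wrong.

The figure to report is 50% higher, a ratio of 1.5, or two extra adults per trap per six-day collection. Suitable wording would be: "From 10 May to 28 August, the activity-density of adult ground-active spiders 0 to 20 m into the crop was 50% higher beside wildflower strips than beside naturally regenerated margins (6 versus 4 per trap per collection), and was 30 to 70% higher at each of the four paired sites." That range is the observed spread among sites and should not be labelled a confidence interval.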